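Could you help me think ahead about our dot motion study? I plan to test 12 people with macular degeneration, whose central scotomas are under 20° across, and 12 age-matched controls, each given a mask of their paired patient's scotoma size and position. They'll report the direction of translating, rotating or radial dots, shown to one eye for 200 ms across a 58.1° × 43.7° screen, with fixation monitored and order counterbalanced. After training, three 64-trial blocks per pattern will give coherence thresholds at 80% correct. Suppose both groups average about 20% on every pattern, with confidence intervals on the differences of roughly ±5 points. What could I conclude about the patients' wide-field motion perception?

A coherence threshold measures the fraction of dots that must move together for someone to tell their direction. Observers pool local motion signals over large areas, and with a display this wide, most of those signals fall on peripheral retina. The 200 ms exposure leaves essentially no time to scan, so you are testing how well the available field combines motion in one glance.

Could the mask handicap the controls enough to hide a deficit in the patients? A circular scotoma 20° across covers about 314 square degrees of a roughly 2,540 square degree display, so even the largest mask removes only about 12%. It removes signal and noise dots alike, leaving coherence unchanged. If thresholds scale inversely with the square root of the number of visible dots, the cost would be roughly 7%, or between one and two points on a 20% threshold, and less for smaller masks. All three patterns remain well specified by the surrounding dots. The patients also lose that same region, so masking gives the groups equivalent information, and any further impairment in the patients' remaining field would still raise their thresholds above the controls'.

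You could therefore conclude that these patients discriminate wide-field translation, rotation and radial motion about as well as people of the same age viewing the same parts of the field. Your intervals make an average deficit larger than about five points, such as 25% against 20%, unlikely on any pattern. They equally argue against a compensatory advantage of that size, although smaller differences in either direction remain possible.

I would report this as largely preserved global motion perception in the remaining visual field of patients with scotomas under 20°, at the speed and contrast tested, and give the three differences with their confidence intervals.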